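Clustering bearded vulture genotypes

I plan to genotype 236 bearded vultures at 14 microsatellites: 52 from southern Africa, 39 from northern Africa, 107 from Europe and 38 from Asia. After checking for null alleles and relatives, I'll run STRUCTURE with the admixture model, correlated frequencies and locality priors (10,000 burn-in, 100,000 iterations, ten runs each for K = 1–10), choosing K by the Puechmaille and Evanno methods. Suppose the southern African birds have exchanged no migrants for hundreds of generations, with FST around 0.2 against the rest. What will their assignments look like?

STRUCTURE groups individuals so that each cluster is close to Hardy-Weinberg and linkage equilibrium, and under the admixture model it estimates the fraction of each bird's ancestry drawn from each cluster. One might wonder whether allowing mixed ancestry would blur a population that is really discrete. The model permits mixing without requiring it, however, and estimates its extent from the data. When birds are unmixed, their ancestry fractions move towards zero or one. The choice of model, like the locality prior, matters mainly when differentiation is weak, and an FST of about 0.2 across 14 microsatellites with 52 southern birds is a strong signal.

The southern African birds will therefore form their own cluster, with membership typically around 0.95 or higher and little of that cluster appearing elsewhere. They will most likely separate at K = 2 and remain distinct across runs as higher K divides the other regions. Evanno may favour two clusters and Puechmaille more, without changing the southern assignment. Slivers of a few percent from other clusters will reflect estimation uncertainty.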